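Can a drug still be measured in tissue that has been soaked in fixative? One would expect it to wash out. Yet pigmented rat eyes, briefly fixed in formalin to ease dissection, can keep most of certain drugs. The reason is unknown, and albino eyes lose more. In general, killing a tissue need not remove what an instrument detects in it.

**Exercise**

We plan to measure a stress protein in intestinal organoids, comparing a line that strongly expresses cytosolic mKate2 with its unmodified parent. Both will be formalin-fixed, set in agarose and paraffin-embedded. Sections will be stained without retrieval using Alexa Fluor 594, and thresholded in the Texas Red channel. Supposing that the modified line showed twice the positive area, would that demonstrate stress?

**Solution**

One group enters processing with an abundant signal of its own, and such signals often come through. The organoid corresponds to the eye and the reporter to the retained drug, although no common mechanism is implied. Retention helps the pharmacologist, but here it would add red area and make healthy organoids look stressed, so we need to separate the signals.

The result would be inconclusive. In mouse airway, mKate2 can remain fluorescent after formalin, embedding and dewaxing, and Texas Red filters pass both its light and the dye's. In organoids, survival is a suspicion to test. Mount dewaxed sections of both lines with DAPI alone and image them identically. Filled red cells in only the modified line would indicate surviving reporter. If they appear, stain fresh sections with Alexa Fluor 647, using the unstained section to check for bleed-through.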